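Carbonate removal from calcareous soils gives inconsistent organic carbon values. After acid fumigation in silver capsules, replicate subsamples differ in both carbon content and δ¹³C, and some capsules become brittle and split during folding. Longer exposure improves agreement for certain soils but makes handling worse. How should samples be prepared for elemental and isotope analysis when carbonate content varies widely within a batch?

I'd acidify in the capsule with liquid HCl, matching the dose to each soil, because the scatter most likely reflects residual carbonate.

1. Ball-mill the soil, measure carbonate roughly and group samples accordingly.
2. Weigh into silver capsules, moisten, and add 1 to 2 M HCl in 10 to 20 µL portions, drying at 50 to 60°C between additions. Continue for two additions after fizzing stops. Dolomite needs longer, warm treatment.
3. Dry thoroughly and enclose each capsule in tin before folding, which contains any splits.
4. Include blanks and a carbonate-spiked soil of known organic δ¹³C. High carbon with less negative δ¹³C indicates incomplete removal.

Fumigation remains fine for low-carbonate soils. For very carbonate-rich ones, acid washing is easier but loses soluble carbon. Measure nitrogen on untreated material.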